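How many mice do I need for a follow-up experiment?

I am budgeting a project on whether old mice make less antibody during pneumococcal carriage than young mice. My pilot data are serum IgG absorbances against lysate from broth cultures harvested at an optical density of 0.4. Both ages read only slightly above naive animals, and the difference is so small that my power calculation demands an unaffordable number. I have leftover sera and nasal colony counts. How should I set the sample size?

Antibodies induced by carriage tend to react more strongly with biofilm lysate than with broth lysate, because colonizing pneumococci grow in biofilms and express a different mix of proteins. Your coating may have shrunk the difference that drives your calculation. Remeasure the pilot on both coatings before budgeting.

1. Verify that the coating strain is a good biofilm former, or include one that is, since poor formers add little. Apply 0.1% crystal violet to washed, dried 24-hour cultures, rinse, solubilize with acidified ethanol, and read at 595 nm.

2. Grow a 1:100 dilution in Todd-Hewitt broth with 0.5% yeast extract, undisturbed in a 100 mm polystyrene dish, for 24 hours at 37°C in 5% CO₂. Drain it, wash gently twice with PBS, collect the attached cells in 1 mL PBS, and pellet them.

3. Harvest parallel broth cells at an optical density of 0.3–0.5. Incubate both pellets at 37°C until clear in Tris-buffered saline containing 1% Triton X-100 with added deoxycholate and SDS.

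4. Check loading by BCA and a stained gel. Coat overnight at 4°C with 2 µg/mL in PBS, keeping detergent low and matched.

5. Titrate every serum around 1:1,000 on both coatings. Confirm low naive readings, and assess capsule binding with an unencapsulated derivative.

6. Report both signals and (biofilm − background)/(broth − background), flagging denominators near zero. Check whether colony counts differ by age.

For 80% power at a two-sided 5% level, you need roughly n = 16 × (s/d)² mice per group. Here s is the within-group standard deviation and d is the smallest difference worth detecting, both on the coating you specify in advance as primary.

Do not simply scale up your old absorbances. The evidence is slim, no conversion factor exists, and the age effect could truly be small.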